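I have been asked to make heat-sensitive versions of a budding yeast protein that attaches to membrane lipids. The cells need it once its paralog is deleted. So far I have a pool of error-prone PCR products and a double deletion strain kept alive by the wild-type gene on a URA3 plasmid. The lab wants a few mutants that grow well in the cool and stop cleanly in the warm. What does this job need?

Above all, it needs a plate between cool and hot. Heat damages proteins, but it also provokes responses that may prop them up. Some full-length boi1 mutants lacking BOI2 fail at 35°C yet grow at 37°C, possibly because extra PI(4,5)P2 supports a weakened lipid-binding PH domain. Comparing only 26°C with 37°C would hide such mutants, and I cannot count on hotter plates to reveal them.

I will put my pool on a centromeric plasmid, since those alleles were recoverable that way and not by integration. After removing the covering plasmid on 5-FOA at 26°C, I will replicate to 26°C, 35°C and 37°C, measure the shelf temperatures and score after two days. Anything that grows at 26°C and fails on either warmer plate stays.

Serial dilutions beside the parent will then set each allele's working temperature. I will confirm rescue by the wild-type gene, sequence, and rebuild each mutation on the same vector. This recovery is documented for one gene in one background, so for mine, 35°C is cheap insurance alongside 37°C.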